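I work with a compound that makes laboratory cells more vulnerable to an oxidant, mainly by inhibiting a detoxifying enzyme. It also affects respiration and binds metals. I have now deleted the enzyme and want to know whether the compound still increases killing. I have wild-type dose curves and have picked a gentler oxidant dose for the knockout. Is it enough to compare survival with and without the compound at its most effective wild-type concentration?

No, you should also test much less compound. Your optimum may be high because the enzyme is hard to inhibit. If a second sensitizing effect saturates early and the compound also protects, that concentration can leave the knockout looking unresponsive.

Nitric oxide behaves this way in catalase-deficient E. coli K-12. With 0.5 mM H2O2, expect sensitization at 0.06 mM DEA NONOate but little at the 0.6 mM that suits wild type. Your compound should show this reversal only if it has an opposing effect, which metal binding alone does not prove.

1. Begin with an oxidant dose that just stops knockout growth and the lowest compound dose that saturates the suspected second effect.
2. Add doses up to fivefold higher, your old optimum and zero. Cross these with several oxidant levels, including zero.
3. Score each mixture as log10[S(both) / (S(compound) × S(oxidant))], where S is fractional survival. Negative scores show sensitization, and positive scores show protection.
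4. Plot the scores against compound dose, allowing the curve to turn back. Declare no detectable remaining target only if sensitization is absent everywhere.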